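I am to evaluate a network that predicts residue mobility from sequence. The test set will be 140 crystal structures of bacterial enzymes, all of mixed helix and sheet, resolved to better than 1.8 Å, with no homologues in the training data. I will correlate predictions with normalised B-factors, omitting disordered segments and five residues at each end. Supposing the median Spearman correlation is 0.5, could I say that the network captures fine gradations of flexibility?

Leakage from training is the obvious fear, but these enzymes have no relatives there.

What bothers me more is that each correlation pools a few easily recognised kinds of item, which differ in their average value. Whenever that is so, a method can score well just by sorting the kinds, while knowing nothing about differences within them. Zero is then the wrong mark to beat.

My kinds are helix, strand and loop. Loops tend to have higher B-factors, and trimming tails and disorder leaves all the ordered loops in place. I suspect that a mere loop detector would collect much of that 0.5, and I would be crediting it with an understanding of dynamics. Against NMR ensembles, even established predictors can fail to do clearly better than such a detector. For crystals I will have to check.

So I can make no such claim until the network beats a secondary structure rule. I will run PSIPRED and assign helix 1, strand 2 and coil 3, avoiding the crystal assignments, which the network never sees. For each enzyme I will compute both Spearman correlations, averaging tied ranks, and subtract the rule's from the network's. I will report the median difference with a Wilcoxon signed-rank test. The top of the scale needs marking too. About 0.7 is excellent for small NMR structures, but that may not carry over, so I will run CABSflex on each structure and score it identically.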